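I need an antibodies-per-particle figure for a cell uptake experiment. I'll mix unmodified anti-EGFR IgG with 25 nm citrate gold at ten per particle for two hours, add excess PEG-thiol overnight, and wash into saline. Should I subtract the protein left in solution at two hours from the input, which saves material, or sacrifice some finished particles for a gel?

Between your two sampling times, you introduce something else that binds the same surface. When sites are limited, occupancy measured without a rival can greatly overstate occupancy with one. Enzymologists see this when extra quinone, an electron carrier, competes with a fungicide for its pocket on a respiratory enzyme and weakens the inhibition.

In your tube, PEG-thiol is the challenger for the gold. Subtraction could credit the particles with antibody they later lose, and you would blame poor uptake on the biology.

Use the gel, and be ready to change the attachment too. Merely adsorbed IgG can end up undetectable after backfilling and washing, even below saturation, probably because thiol replaces it. This isn't seen everywhere, so compare yours with IgG bearing a sulfur-terminated linker, of which about half should survive. Make that with a 2.5-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, overnight at pH 8.6 and 4 °C. Strip the washed particles with DTT, heat in SDS at 95 °C for 15 minutes, and run the supernatants beside plain and PEGylated standards. Allow for about 1.2 µg of linked IgG per 10¹² particles, and report any blank lane as below your faintest visible standard.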